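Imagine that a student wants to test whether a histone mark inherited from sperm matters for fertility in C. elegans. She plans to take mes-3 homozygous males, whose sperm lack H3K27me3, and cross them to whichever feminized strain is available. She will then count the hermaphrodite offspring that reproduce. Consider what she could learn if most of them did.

**1. Would fertile heterozygotes demonstrate rescue by their own MES-3?**

They would not. When the mother is mes-3/+; fem-2(ts), such fathers leave roughly three in four heterozygotes sterile, along with nine in ten homozygotes. The effect is reported to need both of her mutations, so fertility elsewhere could reflect the maternal background.

**2. What does sterility in that background reveal?**

It reveals that the father's lack of MES-3 harms his offspring, since genetically identical offspring of heterozygous fathers are mostly fertile. Absent sperm H3K27me3 probably transmits the defect, although this remains unproven.

**3. What should she add to her experiment?**

She needs that cross as a positive control. She should grow mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C, put L4 hermaphrodites at 24 °C, and select their feminized, fluorescent daughters. These are mated to first-generation nonfluorescent males or to heterozygous males, both from the 15 °C stock. She should raise the progeny at 15 °C and compare the two paternal groups within each genotype before interpreting her original cross.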